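Fermenting a digested food with stool bacteria is meant to reveal how much acid the bacteria make. Yet acid from the digest can enter the culture despite dialysis, for unexplained reasons, and a water control contains none of it. The final excess over the control therefore overstates production, unless each culture's starting level is measured.

The general difficulty is that a sum cannot be assigned to one source when another feeds it too.

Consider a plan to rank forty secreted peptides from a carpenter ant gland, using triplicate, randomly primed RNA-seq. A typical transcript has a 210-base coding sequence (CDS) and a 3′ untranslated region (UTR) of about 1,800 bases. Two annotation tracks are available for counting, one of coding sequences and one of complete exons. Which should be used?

Complete exons admit two sources of reads. UTR reads, like the imported acid, raise the sum without being evidence of the thing wanted. Imagine a gene covered 10-fold over its CDS and 1,000-fold over its UTR. Its average depth is about 900, so it beats a gene covered evenly at 300, despite having a thirtieth of the coding coverage. Such imbalances occur in some ant peptide genes, with no known cause, and can give a minor peptide a leading rank.

There is no starting sample to subtract here, so the sources must be separated by position. Use the CDS track, after checking its boundaries against the alignments. Divide aligned coding bases by CDS length, normalise within each library, and rank on the mean. Inspect where the reads fall in every leading gene. This correction is reasoned but not benchmarked, so confirm the leaders by mass spectrometry where possible.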